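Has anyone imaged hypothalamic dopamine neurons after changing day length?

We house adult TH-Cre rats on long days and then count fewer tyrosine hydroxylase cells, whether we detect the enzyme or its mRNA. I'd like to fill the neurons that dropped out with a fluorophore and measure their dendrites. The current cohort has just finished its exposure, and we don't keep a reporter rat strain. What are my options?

A Cre-dependent virus might still work. Writing off TH-negative cells would be premature, because a neuron can contain enough Cre for recombination after the driver gene's RNA and protein have become undetectable. The evidence is sparse and comes from other drivers in neonatal mice, so test it in your rats first.

Fix a few exposed and control animals at the stage when you would operate. Stain for Cre together with TH protein, and separately with TH mRNA. For each rat, work out what proportion of Cre-positive cells lack TH. The controls matter because TH drivers can show substantial mismatch at baseline.

If that proportion rises while total Cre counts stay level, inject straight away with a fast Cre-dependent vector, such as a standard herpes simplex vector, and collect a few days later. Include all filled neurons and classify them afterward, using Cre-negative rats to assess leak. Check apoptosis and neuron totals as well.

If Cre disappeared along with TH, label the next cohort before changing the lights.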